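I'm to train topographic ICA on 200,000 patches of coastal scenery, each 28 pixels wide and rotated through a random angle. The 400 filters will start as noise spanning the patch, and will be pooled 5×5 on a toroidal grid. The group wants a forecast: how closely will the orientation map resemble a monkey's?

All those horizons might bias the orientations, but random rotation takes care of that.

What bothers me more is that nothing assigns a unit's address to a place in the input. When items are arranged by similarity, like ends up beside like, whether or not they are grouped in the world.

Here energy correlations do the arranging, and they yield only local retinotopy. Far-apart clusters can look at one spot and prefer perpendicular edges. A monkey's cortex is smoothly retinotopic, so its domains should also exist in visual space. By treating my grid as cortex, I would exaggerate the likeness.

My forecast is pinwheels on the grid and salt-and-pepper in visual space, and the latter is the map to judge. I'll discard poor Gabor fits and plot each remaining unit, unsmoothed, at its fitted center. Using four, five and six orientation classes, I'll compare each class's spatial unevenness with 10,000 random layouts. Typical or unusually even scores will count against primate-like organization.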